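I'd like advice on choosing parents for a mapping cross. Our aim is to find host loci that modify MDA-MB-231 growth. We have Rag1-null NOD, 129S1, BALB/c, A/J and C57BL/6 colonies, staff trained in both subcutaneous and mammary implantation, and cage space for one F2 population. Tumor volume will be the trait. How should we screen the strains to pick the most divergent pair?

Your trait isn't defined until you say where the tumor grows. An inherited difference acts through a local environment, and animals that diverge in one tissue can be indistinguishable in another. A screen in the wrong place would suggest that you have no variation to map.

With your line and strains, the natural choice carries that risk. Fat pad tumors can show no detectable strain difference at four weeks, whereas flank tumors tend to be largest in NOD and smallest in C57BL/6. The reason is unknown, and sex and surgery haven't been fully separated from site. The flank has blind spots too: in SCID hosts, the effect of losing integrin α11 can be detectable only in the fat pad.

Screen at both sites, because each can expose host effects that the other misses. Randomize age-matched females of each strain to flank or fourth fat pad, and give 2.5 million cells in 100 µL of phosphate-buffered saline, without Matrigel if they engraft. If space is short, keep NOD, BALB/c and C57BL/6. Measure for four weeks, comparing sites around day 21, and test the strain-by-site interaction on log volume.

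Then choose the parents and the site together. NOD and C57BL/6, scored in the flank, are the likely choice. Describe the loci you find as modifiers of growth at that site, and treat regions with no signal as untested at the other.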